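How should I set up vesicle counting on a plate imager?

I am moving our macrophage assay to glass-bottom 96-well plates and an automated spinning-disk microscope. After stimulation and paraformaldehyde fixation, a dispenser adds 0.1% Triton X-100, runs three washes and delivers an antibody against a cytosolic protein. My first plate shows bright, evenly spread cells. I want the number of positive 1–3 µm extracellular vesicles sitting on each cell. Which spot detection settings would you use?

Best answer: Your 0.1% Triton step matters more than any detection setting. Even 0.004% Triton with 0.01% SDS can detach fixed vesicles while the cells stay put. Prepare another plate using 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature. Wash once, gently and by hand, and keep later solutions free of detergent. You may still lose about half, so report counts as lower bounds. Support for this recipe is limited, so compare transmitted-light counts in a few wells before and after staining.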